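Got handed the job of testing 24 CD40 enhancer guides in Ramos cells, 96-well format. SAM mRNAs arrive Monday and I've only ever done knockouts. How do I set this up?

I'd electroporate the mRNAs with one guide per well and read surface CD40 by flow. Check today that your guides have the MS2 scaffold, since ordinary knockout guides cannot recruit MS2-p65-HSF1. If they don't, reorder or use dCas9-VPR mRNA.

- Optimise delivery first with GFP mRNA, aiming for over 70% positive cells and good viability. On a Lonza 96-well system, start from the supplier's Ramos protocol.
- Use about 200,000 log-phase cells per 20 µL, with 0.5 to 1 µg dCas9-VP64 mRNA, initially 4 to 8 ng MS2-p65-HSF1 mRNA and 25 to 50 pmol end-modified guide. Wash off serum, add RNA just before pulsing and recover promptly in warm medium.
- Include two non-targeting MS2 guides, a mock and two CD40 promoter guides as positive controls.
- Pilot those controls at 24, 48 and 72 hours. Unlike a knockout, activation is transient.
- In that pilot, vary only MS2-p65-HSF1, from 500 to 0.5 ng plus zero. Excess can activate promoters without a targeting guide, and the best dose for electroporation is uncertain. Take the lowest giving near-maximal separation of promoter and non-targeting guides, with the latter close to mock.
- Screen all 24 guides in triplicate at the best dose and time, which fits one plate with controls, then repeat on another day.

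Ramos already expresses CD40, so titrate the antibody and compare live-cell median fluorescence with non-targeting wells. Enhancer effects may be modest, so confirm hits by qPCR.

If GFP works but the promoter guides don't, try a validated guide against a gene silent in Ramos to distinguish inactive SAM from limited CD40 headroom.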